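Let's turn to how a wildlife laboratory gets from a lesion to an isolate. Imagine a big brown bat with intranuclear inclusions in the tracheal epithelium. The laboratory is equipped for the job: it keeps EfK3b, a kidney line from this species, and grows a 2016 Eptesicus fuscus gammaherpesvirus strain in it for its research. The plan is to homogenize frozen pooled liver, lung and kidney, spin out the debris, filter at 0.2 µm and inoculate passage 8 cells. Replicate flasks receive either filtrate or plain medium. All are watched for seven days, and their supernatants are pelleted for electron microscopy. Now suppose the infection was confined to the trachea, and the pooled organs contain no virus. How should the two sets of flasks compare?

With no virus in the pooled organs, your filtrate has nothing infectious to deliver, so any change in the flasks would have to come from the extract itself or from the laboratory.

The extract could be toxic. Liver and kidney homogenates contain enzymes, lipids and bile components that pass a 0.2 µm filter and can round up cells. To mimic an isolation, though, the damage would have to spread over several days. Toxicity usually appears within a day or so, eases with dilution or a medium change, and produces no herpesvirus particles. With a clarified, diluted inoculum, I would expect it to be slight.

The other possibility is the 2016 strain, which grows in these same cells. If it had contaminated your cell stock or shared medium, both sets could show cytopathic effect and virions, while a handling slip could affect a single flask. That requires an actual breach, however. Keeping a virus and its host line in one laboratory is routine, and nothing you describe suggests that the uninfected stock has been exposed. Its bat origin is likewise no reason to assume that it sheds a herpesvirus.

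You should expect the two sets to look alike, with healthy monolayers at seven days, no progressive cytopathic effect and no herpesvirus particles in either pellet. The filtrate flasks may show a little early rounding or extra debris. That negative result would leave the tracheal lesion unexplained, so you would need tracheal tissue for isolation or PCR.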